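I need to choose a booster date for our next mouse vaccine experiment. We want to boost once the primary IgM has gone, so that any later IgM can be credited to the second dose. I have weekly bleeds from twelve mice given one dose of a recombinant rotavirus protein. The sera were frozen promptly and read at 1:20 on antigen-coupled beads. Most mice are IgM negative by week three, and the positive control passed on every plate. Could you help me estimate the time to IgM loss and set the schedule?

A schedule built on these readings could put the booster too early and credit it with IgM left over from the first dose. Promptly frozen serum retains active complement, which probably attaches to bead-bound antibody and blocks the secondary. Signals can be two- to tenfold too low, so a fading response looks finished while a strong control still passes. Further dilution may recover abundant IgG, but scarce IgM can stay hidden.

Settle the measurement first.

1. Split early, peak, late and negative sera. Heat one portion, undiluted, at 56°C for 30 minutes. Longer or repeated heating may damage IgM.
2. Run both portions together at 1:20, 1:40, 1:80 and 1:160, reading IgM and IgG separately.
3. Divide heated by unheated median fluorescence. Suspect suppression if the ratio clearly exceeds that of negatives, or if unheated signal climbs with dilution.
4. Calculate cutoffs as the mean plus three standard deviations of about 25 negative sera for each isotype, treatment and dilution. Heating can raise the cutoff, so your old one could make IgM seem to last too long.
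5. Check that heated signals decline steadily with dilution and that antigen-free beads stay near background.
6. Choose the condition that best separates weak positives from negatives, probably heated serum at 1:20, and rerun every week that way.

Then place each mouse's loss of detectable IgM between its last positive bleed and the next one. Schedule the booster after the latest of these intervals, and keep an unboosted group, since undetected IgM may still be present. If any mice remain positive at the final bleed, you need longer follow-up.

The evidence for heating is narrow, and results differ between laboratories. Let your paired run decide, and leave the serum unheated if separation does not improve or the antibody is damaged.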